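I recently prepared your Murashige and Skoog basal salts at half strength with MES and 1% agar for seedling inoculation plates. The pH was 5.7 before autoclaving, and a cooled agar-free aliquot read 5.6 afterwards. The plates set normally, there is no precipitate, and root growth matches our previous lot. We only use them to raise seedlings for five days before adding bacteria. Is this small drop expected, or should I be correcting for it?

Yes, that drop is expected, and you don't need to correct for it. MS medium commonly shifts by a few tenths of a pH unit during autoclaving, and MES keeps the change small. A difference of 0.1 is also close to what calibration and sample temperature can produce between two readings.

A final pH of 5.6 is well suited to seedlings and within the buffering range of MES. With normal setting, no precipitate and root growth matching your previous lot, the plates are fine for five days of growth before inoculation.

Keep adjusting to 5.7 before autoclaving and use this batch as planned. For your methods, "adjusted to pH 5.7 before autoclaving" is all you need.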